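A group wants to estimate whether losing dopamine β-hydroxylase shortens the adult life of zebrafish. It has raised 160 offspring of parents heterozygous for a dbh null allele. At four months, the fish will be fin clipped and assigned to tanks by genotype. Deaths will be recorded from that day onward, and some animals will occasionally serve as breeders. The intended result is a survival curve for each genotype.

Observed survival equals a × s, where a is the probability of surviving genotyping and s is survival thereafter. Comparing genotypes reveals longevity only if a is near one for each. Standard tricaine, 0.16 mg/ml, often kills adult homozygotes, lowering their a and mimicking a shorter life. They survive 0.08 mg/ml. Since genotype is learned only after anesthesia, it follows that all 160 need 0.08 mg/ml from the beginning. That figure comes from one laboratory, so verify a by genotyping every casualty. Mating sometimes kills homozygotes too, lowering s, so breed from separate heterozygotes.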